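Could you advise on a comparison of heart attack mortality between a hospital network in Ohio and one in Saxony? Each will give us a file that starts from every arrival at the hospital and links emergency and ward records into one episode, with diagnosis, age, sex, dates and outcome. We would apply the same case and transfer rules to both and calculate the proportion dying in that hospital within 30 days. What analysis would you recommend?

Your proposed calculation is the right one. The concern in German and U.S. comparisons arises when the source is inpatient data alone. U.S. inpatient files omit patients who die in the emergency department before admission, while German files count them, making the U.S. rate look too low.

Your files begin at arrival and link the whole episode. A patient who dies shortly after reaching the Ohio hospital is therefore already a case and a death, just as in Saxony. Adding emergency deaths would count that person twice. Excluding same-day stays would throw away deaths that both networks have properly recorded, along with information about early care.

Select the episodes under your common rules, and divide same-hospital deaths within 30 days by eligible episodes. Standardize both networks to one population by sex and 5-year age group, then give the ratio with its confidence interval. Any difference could reflect length of stay or severity, so it won't by itself show who provides better care.

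Proceed with the usual measure, with same-day episodes included.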